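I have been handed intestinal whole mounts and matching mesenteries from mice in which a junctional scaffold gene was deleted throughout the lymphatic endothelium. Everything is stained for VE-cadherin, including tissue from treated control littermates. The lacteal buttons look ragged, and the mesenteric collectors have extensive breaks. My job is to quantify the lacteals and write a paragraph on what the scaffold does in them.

Before I write that, I notice that these lacteals drain into broken collectors. That alone might disorder their buttons, even if they had kept the gene. The direct evidence comes from juvenile ear images, so I must check it in gut. I will compare button length, spacing and orientation with littermates, then request a deletion that damages collectors but spares lacteals, verified by reporter. If spared lacteals also deteriorate, my slides cannot establish a local role. Claiming one would take sparse or lacteal-restricted deletion with healthy collectors.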